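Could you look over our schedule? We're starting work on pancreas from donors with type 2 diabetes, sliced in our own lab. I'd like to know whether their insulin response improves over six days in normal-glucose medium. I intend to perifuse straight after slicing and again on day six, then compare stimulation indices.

Add a baseline after 24 hours of culture. In nondiabetic human slices, that rest alone raises the index, which could masquerade as your improvement. Diabetic tissue needs checking.

For several donors, split consecutive slices between immediate and rested runs, with matched washout and replicate chambers. Report absolute basal and stimulated insulin, the index, and secretion relative to insulin content. Keep immediate testing only if those last two closely agree across days; noisy data won't establish that. Revisit culture conditions if responses weaken. If resting lifts the index or response above basal, measure improvement from each donor's rested baseline.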